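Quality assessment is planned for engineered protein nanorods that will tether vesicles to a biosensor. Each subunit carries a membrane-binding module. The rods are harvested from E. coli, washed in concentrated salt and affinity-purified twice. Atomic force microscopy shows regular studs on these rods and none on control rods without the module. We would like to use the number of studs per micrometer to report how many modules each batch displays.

Stud counts will be accepted only after both rod types have been tested for phospholipid. Modules may retain host membrane material despite repeated purification, producing orderly studs that the control would also lack.

Extract rods and storage buffer separately in chloroform and methanol. Identify lipids by thin-layer chromatography, and measure phosphorus in the washed organic extract against standards, correcting with a lipid spike. Express the result as phospholipids per subunit. Wash positive batches on resin with CHAPS, dialyze, reassay and rescan. Count studs as modules only when they persist at a constant, module-sized volume on intact rods without detectable lipid.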